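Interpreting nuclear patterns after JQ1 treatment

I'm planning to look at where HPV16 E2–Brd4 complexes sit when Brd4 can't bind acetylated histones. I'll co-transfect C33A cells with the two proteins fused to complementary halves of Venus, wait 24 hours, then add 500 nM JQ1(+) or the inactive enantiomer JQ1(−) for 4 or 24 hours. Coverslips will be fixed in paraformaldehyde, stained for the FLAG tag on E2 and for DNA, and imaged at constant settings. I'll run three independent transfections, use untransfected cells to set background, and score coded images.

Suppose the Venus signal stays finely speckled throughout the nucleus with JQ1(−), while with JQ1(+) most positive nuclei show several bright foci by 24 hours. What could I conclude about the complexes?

Let's imagine that every control looks fine and we still misread the foci. What could we have missed?

One candidate is nonspecific aggregation of the fusions. But our JQ1(−) cells carry the same constructs for the same time, with a chemically matched compound, and stay finely speckled. Aggregation would have to arise specifically from bromodomain inhibition, in most positive nuclei. Clustering of Brd4 released from acetylated chromatin is the simpler explanation, although the images can't tell us the physical state of those clusters.

The other candidate is that reassembled Venus is essentially irreversible, so pairs formed before treatment stay joined even if E2 lets go. Our controls can't see that. However, JQ1 occupies the bromodomains, while E2 binds chiefly at the distant C-terminus, so we have little reason to expect the drug to separate them. This limits claims about binding much more than claims about location.

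We can conclude that the tagged E2–Brd4 complexes redistribute into foci when acetyl-lysine binding is blocked, so their normal fine distribution depends on bromodomain engagement. We haven't shown what the foci are or whether they are entirely off chromatin. To claim that the native interaction persists, we would need co-immunoprecipitation after JQ1 without the Venus halves.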